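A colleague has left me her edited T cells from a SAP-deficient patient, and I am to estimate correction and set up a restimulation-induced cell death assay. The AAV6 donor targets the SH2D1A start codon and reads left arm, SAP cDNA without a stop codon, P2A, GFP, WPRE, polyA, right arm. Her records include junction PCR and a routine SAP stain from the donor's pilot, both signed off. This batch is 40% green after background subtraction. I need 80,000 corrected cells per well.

Most people would take the green fraction as the corrected fraction and divide by it. Before doing so, I should ask what drives GFP.

That reading can fail when the reporter has its own promoter just downstream of a promoterless cDNA. GFP then shows only that the donor is present, and the extra promoter may suppress the native one even with a polyA between them. The evidence is narrow, but the possible outcome is a green culture with essentially no restored protein.

This map has no internal promoter. SAP and GFP share one reading frame through P2A, so the native promoter drives both, and ribosomes pass through SAP to reach GFP. Activated T cells express SH2D1A, so the reporter should be on. The donor has also passed its pilot. I can use the green fraction as usual.

1. I will gate live, single T cells and set the GFP threshold on unedited cells, using the donor-only control for background. The existing analysis gives about 40% corrected.
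2. I will calculate the bulk input as 80,000 divided by 0.40, which is 200,000 live cells per well.
3. I will sort GFP-positive cells from part of the culture, check their purity and let them recover. Their input is 80,000 divided by that purity.
4. I will plate bulk, sorted, unedited patient and healthy cells at matched densities, adjusting volumes, with stimulated and unstimulated replicates of each.
5. I will restimulate through the T-cell receptor and measure cell loss relative to each group's unstimulated wells.
6. I will compare rescue across the groups. To the extent that the response is cell-intrinsic, sorted cells should approach healthy cells, and the bulk culture should close roughly 40% of the gap between patient and healthy cells.

The donor needs no redesign, and I can book the sorter.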